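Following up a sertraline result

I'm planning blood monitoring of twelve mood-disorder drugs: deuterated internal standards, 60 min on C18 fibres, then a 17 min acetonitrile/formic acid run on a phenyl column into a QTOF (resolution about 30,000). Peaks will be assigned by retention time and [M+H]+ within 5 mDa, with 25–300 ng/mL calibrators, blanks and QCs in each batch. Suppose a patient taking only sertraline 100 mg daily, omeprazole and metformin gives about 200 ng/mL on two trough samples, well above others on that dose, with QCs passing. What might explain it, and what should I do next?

Omeprazole stands out because it inhibits CYP2C19, one of the enzymes that clear sertraline. Its effect is usually modest, however, and 200 ng/mL is roughly several times a typical trough on this dose, so it may be only part of the explanation.

Could the other drugs instead be adding to the sertraline peak? They would need to co-elute and give an ion within 5 mDa of m/z 306.081. Metformin appears at 130.109, omeprazole at 346.122 and its main metabolites near 362.117. Even desmethylsertraline, at 292.065, is far outside the window. Overlap from these compounds is not a credible explanation, and two consistent samples with passing QCs support a real elevation.

The likeliest cause is slow clearance, from an inherited low-activity CYP2C19 or CYP2B6 genotype, omeprazole inhibition, or a combination. Liver impairment and older age could contribute, as could taking more than prescribed.

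Report the result to the prescriber, confirm the actual dose and sampling times, and ask about adverse effects such as tremor, sweating, agitation and diarrhoea. Liver tests and genotyping are the useful follow-ups, and a low desmethylsertraline-to-sertraline ratio would support slow metabolism. The prescriber can consider lowering the dose or replacing omeprazole with pantoprazole, then repeating the trough after about two weeks.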